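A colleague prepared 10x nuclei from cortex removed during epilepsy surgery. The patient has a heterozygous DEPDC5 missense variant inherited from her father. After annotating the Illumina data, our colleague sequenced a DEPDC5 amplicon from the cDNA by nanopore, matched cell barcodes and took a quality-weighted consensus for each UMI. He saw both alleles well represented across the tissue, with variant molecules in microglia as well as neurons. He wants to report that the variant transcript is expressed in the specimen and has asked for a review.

His conclusion stands. With a somatic variant, barcode matching alone can make noncarriers look mutant, so carrier types must be established from UMIs also found in the Illumina data, and surviving mutant microglia call for a DNA check. This variant was inherited, however, so there are no noncarrier lineages to mislabel, and its presence in microglia is expected. Showing that the allele is transcribed also does not depend on which nucleus supplied each molecule. He should keep his usual consensus calls and report the counts for both alleles.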